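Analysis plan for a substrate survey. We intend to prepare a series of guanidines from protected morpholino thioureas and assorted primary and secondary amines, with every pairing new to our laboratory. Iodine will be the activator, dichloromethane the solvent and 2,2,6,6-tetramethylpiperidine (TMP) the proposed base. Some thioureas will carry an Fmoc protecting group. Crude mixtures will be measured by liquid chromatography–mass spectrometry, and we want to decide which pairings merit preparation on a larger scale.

Each pairing will be assessed with two bases, because a poor result with TMP alone could wrongly condemn a useful substrate. When iodine couples Fmoc-protected morpholino thymidine thiourea to morpholino uridine in dichloromethane, TMP adducts are the major side products. Excess N-ethylmorpholine (NEM) raises that yield and spares Fmoc. Whether our pairings behave likewise remains to be determined.

1. Prepare two small reactions, each with 1.1 equivalents of amine in dry dichloromethane and 1.2 of iodine. Give one the proposed TMP charge and the other 10–20 equivalents of NEM as a starting point. Add one equivalent of thiourea last.
2. Stir at room temperature and sample at 15, 30 and 60 minutes.
3. Add equal amounts of internal standard to equal samples. Compare product-to-standard peak area ratios within each pairing.
4. Search for the neutral masses of product (thiourea + amine − 33.99 Da) and TMP adduct (thiourea + 107.16 Da). Fmoc loss subtracts 222.07 Da.
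5. Select NEM where it gives clearly more product, then compare 5, 10 and 20 equivalents to find the plateau. Retain TMP where the yield is good and adduct is slight. Where both reactions are poor without adduct, examine solubility, water and activation.
6. Evaporate successful reactions, extract with ethyl acetate, wash with aqueous thiosulfate and purify, confirming this workup before scaling.

A reviewer asks, "What lets such a crowded base react, and would the plan change if you had the reason wrong?"

TMP has an NH that competes for the activated thiourea, but why it competes so well is unsettled. It may help that morpholino uridine is also a secondary amine, or the solvent or that thiourea could be responsible. The plan holds either way, because it measures product directly. We will run both bases for every new pairing, primary amines included.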